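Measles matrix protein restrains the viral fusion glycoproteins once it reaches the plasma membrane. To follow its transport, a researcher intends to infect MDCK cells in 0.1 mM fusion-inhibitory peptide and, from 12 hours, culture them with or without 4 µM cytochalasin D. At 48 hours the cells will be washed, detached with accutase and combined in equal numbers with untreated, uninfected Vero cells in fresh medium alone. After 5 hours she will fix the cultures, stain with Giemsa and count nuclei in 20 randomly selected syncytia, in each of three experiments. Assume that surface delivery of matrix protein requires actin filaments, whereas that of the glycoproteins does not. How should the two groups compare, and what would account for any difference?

Measles haemagglutinin and fusion protein at the cell surface fuse an infected cell with receptor-bearing neighbours, and matrix protein dampens this activity by associating with their cytoplasmic tails. The inhibitory peptide prevents fusion during the first 48 hours while allowing these proteins to accumulate. Once it is washed away, the infected cells can fuse with Vero cells, so nuclei per syncytium measure how fusogenic their surfaces have become.

In untreated cells, both matrix protein and glycoproteins reach the membrane, and fusion is restrained. With cytochalasin D, the glycoproteins still arrive, but much of the matrix protein remains inside the cell, leaving them less inhibited.

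Cytochalasin D is reversible, so could washing erase the difference? Actin can recover within roughly an hour, and matrix delivery may then resume. However, the treated cells enter the assay after 36 hours of impaired delivery, and fusion can begin soon after contact. Fusion is also irreversible, so nuclei recruited early still count at 5 hours. Recovery would tend to narrow the gap, but is unlikely to abolish it. Washing also spares the Vero cells any appreciable drug exposure.

The cytochalasin D group should therefore form larger syncytia, with more nuclei in each, because less matrix protein has reached the plasma membrane to restrain the normally delivered glycoproteins.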